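**Sparse labelling in a new species**

A long rat lymph vessel that keeps contracting despite imposed flow is easily misread as damaged. Pressure gradients that quieten short segments rarely affect healthy long ones, probably because greater resistance leaves too little shear on the wall.

Embryonic neurons can likewise seem indifferent to stripes of a guidance protein at a dose that repels their neighbours, yet collect on stripes five times stronger. Both responses are hidden by a stimulus suited to something else.

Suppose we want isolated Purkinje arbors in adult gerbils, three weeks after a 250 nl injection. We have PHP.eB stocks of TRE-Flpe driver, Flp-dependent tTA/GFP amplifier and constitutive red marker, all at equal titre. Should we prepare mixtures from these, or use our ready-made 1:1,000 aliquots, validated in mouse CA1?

The aliquots carry a dose fitted to another target, which may leave a more demanding one silent. Driver stands in for shear or coating strength, and dark cells could be mistaken for a species barrier. That is only a suspicion in gerbils, but mouse Purkinje cells need about 1:30, or 30–300 times the hippocampal dose. Use the separate stocks.

1. Keep amplifier at 60% of every mixture, because activation declines nonlinearly with genomes per cell.
2. Centre on 1:30: 3 µl amplifier, 1 µl tenfold-diluted driver and 1 µl twofold-diluted marker.
3. Changing only driver, also test 1:3, 1:300 and 1:3,000.
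4. Count green among red Purkinje cells, and refine around the ratio giving separable arbors.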